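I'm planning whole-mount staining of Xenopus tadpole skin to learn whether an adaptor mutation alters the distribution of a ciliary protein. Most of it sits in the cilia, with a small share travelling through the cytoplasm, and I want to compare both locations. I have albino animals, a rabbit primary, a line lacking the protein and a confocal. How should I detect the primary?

Start from the fact that your two locations hold very unequal amounts. A method that displays a protein nicely where it collects may register nothing where it is only passing through. If the control is already blank there, a mutant has no way to look worse, and weakened transport may still fill the destination enough to stain.

Your cilia could therefore reassure you that the staining works while a cytoplasmic defect goes unrecorded. This happens with Cdh23 in zebrafish hair cells: fluorophore-conjugated secondaries label the bundles, but even the normal cell-body pool takes amplification to see. Whether your protein behaves that way is unknown, so try both methods on wild-type tadpoles.

For the amplified set, wash out the primary, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock. Apply biotinylated anti-rabbit at 1:250 overnight at 4°C. Wash, then give 25 minutes in premixed avidin and biotinylated peroxidase, each 1:100 in azide-free block. Wash again and develop in 1:50 fluorescent tyramide for about 20 minutes. Real cytoplasmic signal should drop in your deficient line and when the primary is omitted. If only amplification reveals it, use that method for the cytoplasm, with identical development across genotypes, and assess cilia in a separate set with conjugated secondary.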